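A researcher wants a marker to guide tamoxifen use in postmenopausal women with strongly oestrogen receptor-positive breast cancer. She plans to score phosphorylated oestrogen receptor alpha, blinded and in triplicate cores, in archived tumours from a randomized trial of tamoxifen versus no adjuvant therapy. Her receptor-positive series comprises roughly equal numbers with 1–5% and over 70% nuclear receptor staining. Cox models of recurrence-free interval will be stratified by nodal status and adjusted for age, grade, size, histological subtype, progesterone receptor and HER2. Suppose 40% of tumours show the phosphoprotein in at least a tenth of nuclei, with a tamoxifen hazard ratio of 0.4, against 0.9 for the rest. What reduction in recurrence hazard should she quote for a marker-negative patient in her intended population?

I first need to know who ends up marker-negative. Phosphorylated receptor is a subset of total receptor, so with comparably sensitive stains, a tumour with 1–5% receptor-positive nuclei can hardly reach the 10% phosphoprotein threshold. Per 100 women, essentially all 40 marker-positive tumours must come from the 50 strong expressers. That leaves 60 negatives, comprising 50 weak expressers and only 10 strong ones.

So five-sixths of the group behind the 0.9 lies outside her intended population and probably gains little from tamoxifen anyway. Could that hide substantial benefit in the remainder? Averaging log hazard ratios roughly, I find that a ratio of 1.0 in weak expressers implies about 0.53 in marker-negative strong expressers. Changing the first figure to 1.06 gives 0.4, whereas 0.9 gives 0.9. The result is therefore compatible with the marker adding nothing at all. Adjusting for progesterone receptor and the other prognostic factors won't separate these treatment effects.

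I wouldn't quote the apparent 10% reduction, or any figure from this comparison, since her patient may well get the full benefit. She should estimate the treatment-by-marker interaction within tumours staining over 70%, where the negatives make up only a tenth of her series. These results don't justify withholding tamoxifen.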